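A few sparse colonies on agar lacking cysteine can get a water isolate dismissed, because Legionella pneumophila is supposed to need that nutrient. Some real isolates grow anyway, for unknown reasons, and contamination goes undercounted unless a test such as PCR identifies them.

In young mice, one subset of the immune cells called Thetis cells is undercounted too, because many members make too little of the protein used to recognize them. The biology differs, but each time the survivors of the test look misleadingly uniform.

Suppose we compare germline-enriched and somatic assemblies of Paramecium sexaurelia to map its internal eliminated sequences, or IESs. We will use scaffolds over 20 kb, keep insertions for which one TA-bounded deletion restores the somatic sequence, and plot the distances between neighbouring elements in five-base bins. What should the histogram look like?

We are measuring a distribution after selecting its members, so part of its shape may come from the selection. Our equivalent of the odd colony or faint cell is a pair of IESs only a few retained bases apart. The aligner fuses them into one insertion, and the filter generally throws it out. Expect a nearly empty first bin, which you might mistake for a biological minimum spacing.

To learn whether this species has such pairs, revisit the rejected insertions and any sites detected only by clustered read-alignment ends. Try two deletions at each, with spacers from one base upward. Accept splits whose parts are both TA-bounded, are no shorter than your smallest confident IES, and leave the exact somatic sequence. Confirm them with spanning reads, add them to the catalogue, and then draw the histogram.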